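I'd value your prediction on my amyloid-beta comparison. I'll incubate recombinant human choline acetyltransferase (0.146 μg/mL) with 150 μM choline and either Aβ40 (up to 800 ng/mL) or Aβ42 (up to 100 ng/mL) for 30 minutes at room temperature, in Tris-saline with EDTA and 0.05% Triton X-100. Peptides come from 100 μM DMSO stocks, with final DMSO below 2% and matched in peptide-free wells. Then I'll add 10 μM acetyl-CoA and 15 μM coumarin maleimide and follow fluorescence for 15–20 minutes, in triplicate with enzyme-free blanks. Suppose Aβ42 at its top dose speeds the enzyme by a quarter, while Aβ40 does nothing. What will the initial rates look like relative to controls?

Let me put the amounts in molar terms first. The enzyme is roughly 2 nM. Aβ42 at 100 ng/mL is about 22 nM, and Aβ40 at 800 ng/mL is about 185 nM, so both top doses are in excess over it. Each acetyl transfer releases one coenzyme A, whose thiol reacts with the maleimide to give fluorescence. There is more dye than the 10 μM coenzyme A you could possibly make, and while little acetyl-CoA has been consumed, the blank-subtracted slope should be proportional to enzyme activity.

The thing I'd wonder about is DMSO, since it can alter enzyme rates, and your two peptides need different amounts of stock. How much would they bring in? Going straight from 100 μM, the top Aβ40 dose contributes roughly 0.2% and the top Aβ42 dose roughly 0.02%, both very little. Intermediate dilutions in DMSO could take you nearer your 2% ceiling, but you have matched the solvent in the peptide-free wells. Any effect on the enzyme or the dye is then present on both sides of the comparison and divides out. To distort the ratio, the solvent would have to differ between a peptide well and its control, and it doesn't.

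So the change you're supposing should carry straight through to the readout. I'd fit the early linear part of each trace, subtract the enzyme-free slope, and divide by the matched control. If the control rises by 100 fluorescence units per minute, top-dose Aβ42 will give about 125, with lower doses presumably falling between the two, while Aβ40 will stay near 100 throughout.

Within replicate scatter, expect initial rates of about 1.25 times control for Aβ42 at 100 ng/mL, and the same as control for Aβ40 at every dose.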